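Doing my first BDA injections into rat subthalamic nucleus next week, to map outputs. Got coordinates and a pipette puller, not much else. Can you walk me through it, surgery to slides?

Use 10% BDA (10,000 MW) in 0.01 M phosphate buffer, ideally by iontophoresis because the nucleus is tiny. Practice targeting with dye first.

Under approved anesthesia and analgesia, level the skull, drill, and lower a pipette with a 15 to 25 µm tip. Apply +3 to 5 µA, seven seconds on and off, for 10 to 15 minutes, or slowly pressure-inject 30 to 50 nL. Wait ten minutes, withdraw and suture.

After seven to ten days, perfuse with 4% paraformaldehyde, postfix overnight, sink in 30% sucrose and cut at 40 µm. Quench in 0.3% peroxide, incubate in avidin-biotin-peroxidase with 0.3% Triton for two hours, and develop in nickel-DAB, rinsing between steps. Mount, dry, dehydrate, clear and coverslip.

Expect pallidal and nigral terminals, and counterstain one series to check for zona incerta spill.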